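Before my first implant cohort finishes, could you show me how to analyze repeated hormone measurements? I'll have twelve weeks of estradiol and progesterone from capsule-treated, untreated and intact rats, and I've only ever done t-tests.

Use a linear mixed model, which extends the t-test to account for repeated samples from each rat and tolerates missed bleeds.

Make one spreadsheet row per sample, with rat, group, week and both hormones. Plot each rat's time course, then analyze each hormone separately, logged because variability grows with concentration. In R, load lmerTest and emmeans and run:

```r
d$week <- factor(d$week)
m <- lmer(log(estradiol) ~ group*week + (1|rat), data=d)
anova(m)
emmeans(m, pairwise ~ group, type="response")
plot(m)
```

The interaction tests whether the groups' time courses differ, and emmeans gives average fold differences. Use group|week there for weekly comparisons. The residual plot should show even scatter.

If your capsules are calcium-gelled alginate, estradiol may fall after about week six while progesterone holds. This varies between labs, so check your late weeks, since averaging can hide a decline.

Choose your main comparison now, probably treated versus untreated. Don't enter undetectable values as zero. If they dominate a group, report the proportion detectable instead.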